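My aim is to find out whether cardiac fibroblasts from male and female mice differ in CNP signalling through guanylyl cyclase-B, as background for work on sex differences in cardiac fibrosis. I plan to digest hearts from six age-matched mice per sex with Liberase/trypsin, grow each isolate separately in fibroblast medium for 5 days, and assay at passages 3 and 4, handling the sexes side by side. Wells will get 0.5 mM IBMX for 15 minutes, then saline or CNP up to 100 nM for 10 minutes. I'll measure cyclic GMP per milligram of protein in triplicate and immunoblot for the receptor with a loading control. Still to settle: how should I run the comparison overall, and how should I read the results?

I first need to ask what these cells will still remember of the heart. By passages 3 and 4, they will probably have spent weeks on stiff plastic in serum, which drives cardiac fibroblasts towards a myofibroblast state and selects the fastest growers. They keep their sex chromosomes and perhaps some epigenetic differences, but lose their native hormonal and mechanical surroundings. Receptor abundance can shift, and serum factors can desensitise guanylyl cyclase-B through dephosphorylation without changing its immunoblot band.

Would side-by-side handling cancel that? It would balance technical variation, but it cannot preserve a difference that depends on circulating hormones. Any sex difference may well be modest, while the change in cell state is substantial, so I could plausibly get matching curves from cells that differed in the animal.

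I also notice that IBMX suppresses much of cyclic GMP breakdown. That suits a measurement of receptor output, but would largely conceal a difference arising from phosphodiesterases, so I would include some wells without it.

I would keep the planned comparison, using identical serum, density and passage, and average the triplicates so that each mouse counts once. I would compare baseline and concentration-response curves with sex and passage in the model and mouse as a random effect, remembering that 100 nM may not reach a plateau. I would also test freshly enriched or briefly attached, unpassaged fibroblasts at a few CNP concentrations, tracking receptor and smooth muscle alpha-actin across stages.

My expectation is a strong CNP response in both sexes, quite possibly similar after passaging. I would read that only as no large difference persisting in culture. A reproducible difference would suggest a stable cellular property, with the blot indicating whether receptor abundance contributes. Whether the sexes differ in the heart needs the fresh-cell comparison.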